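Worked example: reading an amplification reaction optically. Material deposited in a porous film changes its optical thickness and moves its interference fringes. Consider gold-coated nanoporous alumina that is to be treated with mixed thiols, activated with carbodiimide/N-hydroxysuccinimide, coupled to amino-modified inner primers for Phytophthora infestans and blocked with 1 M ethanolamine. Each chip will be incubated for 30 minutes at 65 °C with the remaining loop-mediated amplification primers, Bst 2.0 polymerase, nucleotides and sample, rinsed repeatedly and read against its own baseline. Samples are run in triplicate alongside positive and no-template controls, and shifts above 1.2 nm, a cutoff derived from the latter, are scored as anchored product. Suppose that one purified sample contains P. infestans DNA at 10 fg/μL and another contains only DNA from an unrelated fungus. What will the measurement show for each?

The fringes respond to anything that adds or removes material, so I would first ask what the chemistry does to the chip. Thiols, carbodiimide activation and ethanolamine all change the surface, and alkaline ethanolamine can etch exposed alumina, but those changes precede a baseline taken after blocking. Warm, mildly alkaline amplification buffer could hydrate the alumina or release some thiols. Thirty minutes should cause limited drift, however, and your no-template chips experience the same treatment, so the cutoff already allows for it.

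Polymerase, nucleotides and sample DNA could also stick. The first two are present in the controls, while purified fungal DNA has little affinity for a blocked, primer-bearing surface and should largely rinse away. Magnesium pyrophosphate might remain in the pores, but it forms appreciably only when amplification occurs. It would enlarge a true positive without creating a false one.

The tighter constraint is template number. With a genome of roughly 240 Mb, 10 fg/μL is only about 0.04 genomes per microlitre. A single-copy target would often be absent, but the ribosomal or other repeated targets commonly used supply roughly several to tens of copies per microlitre. That is a workable input, although tethered primers slow the reaction.

Assuming such a multicopy target, I expect the P. infestans sample to give an increase in optical thickness, seen as a red shift above 1.2 nm, probably smaller than that of a concentrated positive control. The unrelated fungus should stay below the cutoff, alongside the no-template controls.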